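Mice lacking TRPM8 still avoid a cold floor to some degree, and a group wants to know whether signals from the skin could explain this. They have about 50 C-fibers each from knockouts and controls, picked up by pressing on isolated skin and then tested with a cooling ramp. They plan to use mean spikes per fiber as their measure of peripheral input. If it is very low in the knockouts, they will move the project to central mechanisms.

A quick average could understate the skin's signal and send the project to the wrong tissue. Suppose a fraction f of fibers fires S spikes and the remainder averages w. The true mean is fS + (1 − f)w. When most fibers are weak or silent, w is small and the first term can matter even at low f.

Pressing selects without regard to cold responsiveness, so even a mechanosensitive class is missed with probability (1 − f)^n. For a hypothetical f of 0.02 and n of 50, that is about one time in three. The remedy is a search in which strong cold firing itself attracts attention.

In each genotype, maintain the skin at 33–35°C so that fibers with warm thresholds stay detectable. Scan ice just over the corium without contact, covering at least 100 knockout filaments and searching controls comparably. Isolate each brisk responder, rewarm it, and cool it to about 7°C in 60 seconds to estimate S.

Because this search favors large S, pooling would exaggerate the mean. Report its yield separately as positive filaments over filaments tested, and retain the pressure-found sample for prevalence. Weigh both before redirecting the project.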